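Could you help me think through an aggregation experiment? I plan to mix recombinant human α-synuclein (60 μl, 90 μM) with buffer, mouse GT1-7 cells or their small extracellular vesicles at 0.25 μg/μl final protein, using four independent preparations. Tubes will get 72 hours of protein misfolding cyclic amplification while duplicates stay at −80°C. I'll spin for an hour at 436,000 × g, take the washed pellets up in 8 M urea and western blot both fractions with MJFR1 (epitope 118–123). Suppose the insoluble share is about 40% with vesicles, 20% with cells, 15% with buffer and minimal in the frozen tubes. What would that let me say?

Let's ask what could put extra α-synuclein signal in the vesicle pellet besides aggregation. One candidate is mouse α-synuclein carried by the vesicles. MJFR1 recognises a stretch where human and mouse differ, at residues 121 and 122, and is human-selective. The amounts also argue against it. We add roughly 78 μg of recombinant protein, so moving from 15% to 40% takes about 20 μg. The vesicles contribute only about 16 μg of total protein, of which α-synuclein would be a tiny fraction. Even full cross-reactivity couldn't explain the gap.

Next, that spin will pellet vesicles, so could soluble α-synuclein simply ride down on their membranes? It does bind lipids, but our frozen duplicates contain the same vesicles and protein, go through the same spin and wash, and give minimal pellet signal. Membrane binding is fast, so it should show up there too. Sonication could expose more membrane or trap some protein, but carrying an extra quarter of the input through a wash that way is unlikely. Aggregation is the much better explanation.

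We should then be clear about what we measured. Sedimentation reports large, insoluble assemblies, whether fibrillar or amorphous, and a single 72-hour endpoint can't separate faster nucleation from faster growth or a higher final yield.

With that pattern holding across the four preparations and the blots in their linear range, we can say that GT1-7 small vesicle preparations promote conversion of human α-synuclein into insoluble aggregates during amplification. They give about 2.7 times the buffer share and twice that with an equal protein mass of cells. The 20% versus 15% difference is too small to lean on without seeing the spread. To call the product amyloid fibrils, we'd add thioflavin T and electron microscopy.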